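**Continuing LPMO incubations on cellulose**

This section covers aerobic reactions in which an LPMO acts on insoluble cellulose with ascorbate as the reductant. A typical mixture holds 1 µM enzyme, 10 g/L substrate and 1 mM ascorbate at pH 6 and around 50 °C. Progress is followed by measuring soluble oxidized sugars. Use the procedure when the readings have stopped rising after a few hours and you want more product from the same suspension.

Do not replenish ascorbate automatically. Fresh enzyme may be all that is missing, and adding both can produce less than adding enzyme alone.

1. **Establish the stall with two readings**, for example at two and four hours. A single reading cannot distinguish slow progress from none.
2. **Express product as a fraction of the ascorbate supplied.** A cleavage costs approximately one ascorbate, so a fraction approaching one indicates depletion. At 0.2–0.5, a usable amount may have survived despite warmth, air and side reactions.
3. **Take bound product into account.** Soluble measurements miss oxidized sites on the fibers. These can be under a tenth of the total for enzymes with a cellulose-binding module, but much more for others.
4. **Set up five equal aliquots of suspension.** Give one only fresh copper-loaded enzyme. Give three others ascorbate, enzyme plus ascorbate, and cellulose plus ascorbate, respectively, and leave the last as a control. Match the original doses. The enzyme-only tube matters most, because a restart there shows that both reductant and substrate remain.
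5. **Incubate for about 20 hours, filter, and treat the filtrate with endoglucanase.** This reduces the product mixture to oxidized dimers and trimers, which you then quantify by chromatography.
6. **Calculate dilution-corrected gains over the control.** Unequal addition volumes would otherwise distort the comparison.
7. **Choose the feed.** If enzyme alone works and the enzyme-free supplements fail, the original enzyme was inactivated and should be replaced. Accompany it with ascorbate only if that gave a larger gain. Unneeded ascorbate probably creates excess peroxide, which some LPMOs tolerate worse than others.
8. **Recheck before feeding again.** Successive enzyme doses will drain the reductant.

This guidance rests on a narrow range of bacterial enzymes, and the damage mechanism is inferred. Let the aliquots decide, especially with free copper, lignin-rich material, different reductants or a peroxide feed.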